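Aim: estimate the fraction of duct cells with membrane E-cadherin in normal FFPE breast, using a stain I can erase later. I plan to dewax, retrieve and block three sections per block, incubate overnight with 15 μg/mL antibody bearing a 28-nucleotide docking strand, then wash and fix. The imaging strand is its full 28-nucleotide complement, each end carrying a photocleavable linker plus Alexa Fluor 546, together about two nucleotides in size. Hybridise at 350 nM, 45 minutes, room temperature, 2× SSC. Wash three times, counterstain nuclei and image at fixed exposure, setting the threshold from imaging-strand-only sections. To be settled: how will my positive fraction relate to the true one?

My first thought is that a full-length complement puts one linker and dye right beside the antibody, where they might obstruct pairing. But a duplex can start anywhere along the strand and zip up from there, so crowding should at worst fray the last two or three base pairs. The remaining 25 or so would be very stable in 2× SSC at room temperature, and 350 nM for 45 minutes is ample to fill accessible sites. To change the fraction, hindrance would have to push brightly stained junctions below threshold, and I can't see so small an appendage doing that.

Next I wonder about the threshold. Imaging-strand-only sections capture autofluorescence and probe sticking, but not sticking of the antibody–DNA conjugate. That background tends to be nuclear or diffuse, though, whereas I'm scoring membrane outlines. Nearly all normal luminal cells are also truly positive, so there is little room to inflate their fraction. Provided I require a membrane pattern, I expect little error from this.

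I also consider premature erasure, since the near-ultraviolet light used to image a nuclear counterstain can cleave these linkers. A brief exposure would have to release most of the dye to turn such an abundant antigen negative, which seems unlikely. Long focusing in that channel could matter, but capturing Alexa Fluor 546 first avoids the problem at no cost.

I therefore expect the measured fraction to be close to the true one, with no systematic shortfall worth correcting for the doubly labelled strand. In normal ducts, that should mean nearly all luminal cells score positive, roughly 90–100%. If I count myoepithelial cells as duct cells too, the figure may be somewhat lower because their staining is naturally weaker, so I would state which cells form the denominator and go ahead as planned.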